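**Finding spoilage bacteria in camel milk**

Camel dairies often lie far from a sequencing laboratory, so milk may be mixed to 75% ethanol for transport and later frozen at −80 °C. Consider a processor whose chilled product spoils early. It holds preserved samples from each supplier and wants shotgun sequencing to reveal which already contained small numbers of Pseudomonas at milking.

Total extraction yields overwhelmingly camel DNA. Host depletion is the better first choice, and prior ethanol storage does not preclude it. A 4 mL portion is pelleted at 16,000 × g, drained thoroughly, resuspended in 200 µL of PBS, and depleted with HostZERO before bead beating.

Pseudomonas recovery remains uncertain, so paired depleted and undepleted portions are tested first, alongside milk spiked before preservation. Reagents can themselves contribute Pseudomonadaceae DNA. Depletion is therefore retained only when target reads per million rise and clearly exceed the background seen in unspiked milk and kit blanks.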